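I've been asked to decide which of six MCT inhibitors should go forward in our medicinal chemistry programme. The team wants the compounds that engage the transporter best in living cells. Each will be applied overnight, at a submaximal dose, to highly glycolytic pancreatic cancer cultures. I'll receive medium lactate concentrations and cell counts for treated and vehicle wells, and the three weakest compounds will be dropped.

Ranking on overnight lactate could discard our best compound. In cultures like these, an acute loss of around four-fifths of lactate permeability barely changes sustained output. Retained lactate may drive more efflux through the unblocked transporters, or permeability may recover.

So I need permeability itself. I'll equilibrate cells carrying a pH dye in 30 mM lactate for five minutes, then switch rapidly to lactate-free solution, with compound present throughout. Permeability is the initial rate of pH rise times intrinsic buffering capacity, divided by the product of intracellular proton and lactate concentrations. I'll estimate that lactate as 30 mM × 10^(intracellular pH − loading pH). I'll repeat this after overnight exposure, since another MCT isoform can be upregulated.

Labs get different results for output, so I'll still check ours. A compound that lowers it earns no credit until I've examined cell number, tolerance to L-lactate at matched pH, and intracellular pH, because acidification itself slows glycolysis.

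The three compounds that keep permeability lowest will go forward, even if their lactate readings match vehicle.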